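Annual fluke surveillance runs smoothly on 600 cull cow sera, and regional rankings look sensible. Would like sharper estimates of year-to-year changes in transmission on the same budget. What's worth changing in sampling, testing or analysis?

My first change would be to move most of the 600 samples to young homebred cattle that have had just one grazing season. Cull cows carry infections and antibodies accumulated over years, so they rank regions well but smooth out annual changes. A positive youngster dates the exposure to that season.

Sample in a fixed window, about four to eight weeks after housing, using animals over six months old to avoid maternal antibody. Revisit the same farms so that each is its own control. About 60 herds with ten animals each is a reasonable start, stratified by region, with grazing and flukicide dates recorded. If visits cost too much, use spare sera from youngstock BVD screening. Autumn bulk milk is a cheap alternative in dairy areas, though it also carries over previous exposure.

Keep the quantitative ELISA readings, run the same reference sera on every plate, and retest 30 to 40 archived samples at each lot change so that assay drift doesn't look like a bad fluke year.

Use a mixed model with year, region and a random herd effect, and simulate from your existing data to see what change is detectable. Expect useful national estimates but noisy regional ones. Keep about 200 cull cows for two overlap years to link the series.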